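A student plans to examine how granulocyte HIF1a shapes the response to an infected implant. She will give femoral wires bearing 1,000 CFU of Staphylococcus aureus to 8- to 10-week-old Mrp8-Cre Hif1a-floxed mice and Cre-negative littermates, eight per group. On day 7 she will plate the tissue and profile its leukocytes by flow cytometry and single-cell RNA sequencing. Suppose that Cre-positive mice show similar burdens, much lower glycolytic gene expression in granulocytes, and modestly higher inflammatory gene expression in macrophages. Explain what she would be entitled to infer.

Let's imagine she concludes that granulocytes influence macrophages and turns out to be wrong. What could her littermate controls have missed?

One possibility is that Cre also deleted Hif1a in macrophages. Mrp8-Cre acts mainly in the granulocyte lineage, with recombination in only a minority of monocytes and macrophages. For that to explain our result, this minority would need a large increase in inflammatory expression. Yet losing HIF1a within macrophages generally lowers glycolysis and inflammatory outputs such as IL-1β. Both the extent and the direction make this explanation unlikely. We can check that macrophage HIF target genes are preserved, and test recombination in sorted cells if they are not.

We might also be fooled by granulocyte RNA, released from fragile cells or carried in doublets, appearing in macrophage profiles. This would have to differ between genotypes, and it should bring along transcripts such as S100a8 and Ly6g. Her own data can expose that, and flow cytometry will show whether granulocyte abundance changed. Similar burdens also make a difference in bacterial stimulus an unlikely explanation.

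So we can reasonably infer that HIF1a supports the glycolytic gene programme in granulocytes at this site, and that its loss modestly shifts macrophages towards inflammatory expression, most likely indirectly. That shift has not detectably improved bacterial control in the tissue at day 7. She has not yet shown altered glycolytic flux or suppressive function, that glycolysis mediates the macrophage effect, or what happens to later burdens.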